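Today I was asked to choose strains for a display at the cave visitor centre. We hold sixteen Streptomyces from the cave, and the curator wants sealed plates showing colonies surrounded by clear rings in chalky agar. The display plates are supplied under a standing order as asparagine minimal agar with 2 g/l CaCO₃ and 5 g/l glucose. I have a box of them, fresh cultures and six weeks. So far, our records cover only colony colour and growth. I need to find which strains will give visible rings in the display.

The obvious plan is to try all sixteen on the supplied plates. I should consider the glucose for a moment, because it can suppress carbonate clearing by cave Streptomyces on minimal agar. That causes an undercount when plates containing sugar are used to decide which strains can dissolve carbonate at all. For that question I would want sugar-free minimal agar paired with a glucose version.

My question, though, is which strains clear the very agar that will go on display. A strain that clears only without sugar would give visitors nothing to see, so leaving it out is the correct decision. The supplied plates are the right test, and I will use them alone.

1. I will check that the chalk is evenly spread, discard any patchy plates, and note the batch and recipe.
2. I will spot each strain onto duplicate plates, keeping the inocula similar and leaving room for rings to develop.
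3. I will incubate them for four weeks at 28°C with uninoculated plates from the same box.
4. I will score growth and clearing separately, comparing against the uninoculated plates, so that a failed inoculation is not mistaken for a colony without a halo.
5. I will photograph the positives and choose those whose rings are easy to see on both plates.

That fits within the six weeks. In our records, strains that grow without a ring will be described as showing no detectable dissolution on asparagine minimal agar with 5 g/l glucose. Naming the medium keeps the entry accurate for whoever reads it next.

For the display label, I will suggest saying that these bacteria came from the cave and can dissolve chalk in the laboratory. The plates cannot tell us whether they do so underground.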